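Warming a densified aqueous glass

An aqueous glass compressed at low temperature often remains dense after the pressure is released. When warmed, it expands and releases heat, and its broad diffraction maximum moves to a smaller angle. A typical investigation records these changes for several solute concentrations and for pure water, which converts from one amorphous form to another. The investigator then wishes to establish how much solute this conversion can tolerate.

Resemblance to water cannot establish that limit. Ordinary structural relaxation in a solute-dominated glass can give a similar halo shift and exotherm, even following a step on compression. The processes are better separated by counting glass transitions.

Pressure-anneal each sample, including a concentrated reference, for instance by warming to 175 K at 1.9 GPa, decompressing to 0.15 GPa at 140 K, and quenching. Record a thermogram through the first exotherm, stopping before crystallization. After 30 minutes near 128 K, cool the sample and record another.

Polyamorphism gives the dense state a transition of its own (near 120 K for LiCl at 30 K/min), below that of the expanded state. Relaxation gives both states one large transition matching the reference. Since the expanded state can show a large step near 140 K in either case, the limit lies where the dense state's lower transition disappears.

Confirm the assignment with diffraction about every 2 K. Coexisting halos support polyamorphism, and smooth drift favors relaxation, although overlapping halos can resemble drift. Laboratories have obtained mixed results, so test these criteria for each solute and preparation.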